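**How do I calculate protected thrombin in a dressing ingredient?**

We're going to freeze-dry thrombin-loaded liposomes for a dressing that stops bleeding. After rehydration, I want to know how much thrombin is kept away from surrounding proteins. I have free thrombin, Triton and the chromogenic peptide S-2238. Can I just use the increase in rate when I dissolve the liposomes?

That could undercount it, since some freeze-dried liposomes let small substrates reach enzyme that proteins cannot. Findings on lysis vary among labs, so test your material.

Measure rates with buffer (A), excess hirudin (B), Triton (C), and Triton then hirudin (D), repeating everything with free thrombin. Once hirudin nearly abolishes free and lysed activity, whatever additionally survives in B is shielded.

Divide C by free thrombin's C/A. If the result clearly tops A, try the unproven estimate 100 × [1 − (A − B)/corrected C] first. If it doesn't, report 100 × B/A, with background 100 × D/C.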